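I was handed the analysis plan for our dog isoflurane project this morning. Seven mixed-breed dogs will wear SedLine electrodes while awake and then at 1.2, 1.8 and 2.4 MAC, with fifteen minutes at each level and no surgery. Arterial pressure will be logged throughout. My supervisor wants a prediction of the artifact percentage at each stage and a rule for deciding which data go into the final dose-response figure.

My first thought is that still dogs give clean recordings, but that only accounts for movement. SedLine can also flag heavily suppressed EEG, perhaps because background noise dominates a flat trace. That explanation is untested.

I will therefore predict movement and suppression separately. Awake dogs should give moderate artifact. At 1.2 MAC, provided the EEG stays continuous, I expect almost none. At the upper levels I expect suppression, with artifact that could go either way. Under isoflurane, as under propofol, it may be below the awake value at peak suppression, whereas under sevoflurane it can be far above. Nobody knows why, and the evidence is slim. A low reading will not tell me that a dog is lightly anesthetized.

I need a pilot to locate the onset of heavy suppression and see whether it gets flagged. Every export must hold artifact, suppression ratio, muscle activity and raw EEG together.

Scatter may be wide, so I will summarize each dog at each level before averaging. I will plot each dog's artifact against its suppression and muscle activity, without treating any index as a substitute for another.

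The inclusion rule matters most, because a plain artifact cutoff could erase the deepest periods and flatten our curve. I will inspect flagged stretches instead. Strong muscle activity points to movement, and bad impedance points to an electrode. A nearly flat trace with neither points to suppression, so it stays in and prompts a check of dose and pressure. I will report losses at each level and draw the figure with and without exclusion.

For doubtful stretches, I will score 100 × suppressed time / total time myself and compare that with the monitor. I will also watch whether the flags clear as continuous EEG resumes, leaving the electrodes alone. Finally, a fixed dose order would entangle depth with elapsed time, and pressure may fall with dose, so both belong in the limitations.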